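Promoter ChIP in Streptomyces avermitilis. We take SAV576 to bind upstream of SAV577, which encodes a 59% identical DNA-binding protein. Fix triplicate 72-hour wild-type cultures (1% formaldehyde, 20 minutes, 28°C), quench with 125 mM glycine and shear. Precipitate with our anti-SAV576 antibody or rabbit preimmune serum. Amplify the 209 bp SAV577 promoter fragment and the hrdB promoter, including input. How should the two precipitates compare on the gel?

If SAV576 occupies this promoter at 72 hours, formaldehyde should trap it there and the antibody should bring down the surrounding DNA. Preimmune serum shows how much DNA comes down nonspecifically, while hrdB shows whether the immune serum simply recovers more chromatin of every kind.

The main thing to weigh is the related protein. At 59% identity, a polyclonal antibody against SAV576 could recognize SAV577, which might bind the same DNA. That would add to the promoter band, so it wouldn't change the expected direction of the comparison. To account for the whole band, SAV577 would have to be well recognized and bound while SAV576 was essentially absent, contrary to your working premise. It matters if you later use this gel as the sole proof of which protein is bound, in which case the same ChIP in a SAV576 deletion, with a check of the antibody against SAV577, would address it.

The glycine is also less than the formaldehyde, at 125 mM against roughly 330 mM, so quenching will be incomplete. These are ordinary working conditions, however, and promptly washing the mycelium removes the remainder. A few extra minutes of fixation are unlikely to hide the epitopes or prevent shearing.

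Expect a clear 209 bp band from the anti-SAV576 precipitate and little or none from the preimmune precipitate. The hrdB product should be absent or equally faint in both, and input should give both products. With PCR stopped before its plateau, that pattern would support occupancy of the SAV577 promoter region in vivo at 72 hours.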